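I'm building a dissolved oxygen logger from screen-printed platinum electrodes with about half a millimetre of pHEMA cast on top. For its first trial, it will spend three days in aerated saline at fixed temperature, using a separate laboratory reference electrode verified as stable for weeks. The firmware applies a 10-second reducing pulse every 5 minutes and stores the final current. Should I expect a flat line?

Best answer. Reference drift is what people usually warn about with printed sensors, but your verified external reference covers that. Look instead at the 864 times you will force a reaction underneath the coating. A sensor may not return quite to its old state after being used, and differences too small to see between neighbouring points can become large over a long record.

In your logger, I would suspect a rising line, easily misread as increasing oxygen or faulty electronics. That direction comes from platinum microelectrodes under thick pHEMA, whose current magnitude increases some 65% daily on 2-minute pulses and about 3% on hourly ones. The polymer may be altered by reactive intermediates. Whether your geometry and shorter pulse behave likewise needs testing.

Give the firmware a limit on total pulses, because time for oxygen to diffuse back doesn't guarantee a stable response. To find the limit, run three electrodes at 5 minutes and three hourly for all three days. For each, fit current magnitude against time and calculate k = 100 × slope × interval / initial magnitude. If the groups agree, use an interval of at least k × run duration / acceptable percentage drift.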